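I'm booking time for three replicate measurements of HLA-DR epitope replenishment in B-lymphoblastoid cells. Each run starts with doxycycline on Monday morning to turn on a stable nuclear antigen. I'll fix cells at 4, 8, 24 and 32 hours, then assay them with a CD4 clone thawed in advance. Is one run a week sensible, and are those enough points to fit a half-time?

Best answer: Settle what starts the clock before choosing the points. Yours starts before the raw material exists, and any process that slowly taps a growing supply will show a delay belonging to the supply itself.

For stable nuclear antigens, CD4 recognition typically begins around 36 to 48 hours after induction and keeps rising for a week or longer. All four samples could be blank. Extending the run would produce a curve, but its half-time would mix protein accumulation with replenishment.

Schedule around a strip instead. Lymphoblastoid cells can lose essentially all detectable class II and class I epitopes during 20 minutes on ice in pH 3.1 citrate/phosphate, then recover in culture. Use 0.131 M citric acid with 0.066 M Na2HPO4.

Induce each replicate about two weeks ahead, and reserve a pilot to confirm a plateau, successful stripping and survival. On Monday, strip, neutralise in excess medium, wash and reculture with doxycycline. Fix stripped and unstripped samples at 0, 4, 8 and 24 hours, then daily until Friday. With staggered inductions, weekly runs are workable. Fit the half-time to the stripped-to-unstripped ratio, after subtracting antigen-negative background from each.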